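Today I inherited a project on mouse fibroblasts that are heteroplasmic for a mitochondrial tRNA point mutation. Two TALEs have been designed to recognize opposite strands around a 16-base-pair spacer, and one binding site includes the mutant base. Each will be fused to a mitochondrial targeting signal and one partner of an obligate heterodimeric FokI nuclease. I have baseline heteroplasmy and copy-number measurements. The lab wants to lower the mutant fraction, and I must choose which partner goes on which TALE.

The catalytic domain here is FokI, which cuts both strands once its two partners meet. Cut mitochondrial genomes are mostly degraded, and the surviving ones repopulate the cell. Selectivity comes from the TALE that reads the mutant base.

I would have to match domains to strands if this were a cytosine editor split at G1333. That enzyme must act on a cytosine in one particular strand, and its orientation influences which strand it edits, so the C-terminal half goes on the TALE recognizing the strand opposite a central target. This construct has no deaminase and no single strand to favour, so that concern does not arise.

I will use our usual vector layout, with one FokI partner on each TALE. After transfection, I will sort cells expressing both monomers and compare their heteroplasmy with that of mock-transfected cells. I will also follow mitochondrial DNA copy number through recovery, because cutting can temporarily deplete it. If wild-type genomes are being lost too, I will look at TALE discrimination and nuclease dose.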